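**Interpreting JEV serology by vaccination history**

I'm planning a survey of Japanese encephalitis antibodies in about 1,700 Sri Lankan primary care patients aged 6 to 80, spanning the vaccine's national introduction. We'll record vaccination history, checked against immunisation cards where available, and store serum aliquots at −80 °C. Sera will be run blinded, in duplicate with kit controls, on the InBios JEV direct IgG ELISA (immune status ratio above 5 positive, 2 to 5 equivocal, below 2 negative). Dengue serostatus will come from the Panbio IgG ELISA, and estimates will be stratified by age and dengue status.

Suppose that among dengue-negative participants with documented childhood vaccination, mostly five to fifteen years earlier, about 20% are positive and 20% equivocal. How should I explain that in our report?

The obvious reading is that vaccine antibodies have waned, leaving 60% of vaccinees seronegative after five to fifteen years. Some waning is plausible, particularly after the older inactivated vaccine.

However, that reading requires the ELISA to detect the modest antibody levels that vaccination leaves behind. It measures binding to a recombinant antigen, and its cutoff is not a threshold for protection. The accepted correlate is a neutralising titre of at least 1:10, which someone can exceed while testing ELISA-negative. Your dengue-negative vaccinees are especially likely to be missed, because they lack the cross-reactive dengue antibodies that raise the signal. The large equivocal group also fits many weak responses near the cutoff. Blinding, duplicates and kit controls cannot reveal this insensitivity.

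To separate the explanations, run JEV plaque reduction neutralisation tests on stored sera from a random sample of negative, equivocal and positive vaccinees, recording vaccine type and time since the last dose.

The result therefore cannot be attributed to waning or vaccine failure, and it probably underestimates antibody prevalence substantially. I would write: "Among dengue-negative participants with documented vaccination, 20% were ELISA-positive and 20% equivocal. These figures probably reflect limited assay sensitivity for vaccine-induced antibodies, with an unknown contribution from waning, and should not be interpreted as the proportion protected."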